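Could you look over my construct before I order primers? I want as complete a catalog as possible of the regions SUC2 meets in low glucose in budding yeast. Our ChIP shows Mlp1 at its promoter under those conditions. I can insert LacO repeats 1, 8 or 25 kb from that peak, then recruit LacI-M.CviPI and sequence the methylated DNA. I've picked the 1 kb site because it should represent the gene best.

Order primers for the 8 kb site instead. Right beside the pore attachment you could lose most of your catalog, even nine-tenths or more, probably because anchored chromatin cannot sweep the enzyme through much space. The strain would still methylate locally and look healthy. At 25 kb, expect more partners unrelated to pores.

1. Scan both sides of the 8 kb site in your low-glucose ChIP. If another Mlp1 peak is nearer, find a position 7–9 kb from the closest one.
2. Integrate 256 repeats. Induce weakly for about two hours, choosing the dose that maximizes local methylation over an array-free control.
3. Score nucleosome-depleted regions, requiring log2 enrichment above 0.7 and adjusted P below 0.05. Catalog those past 30 kb or on other chromosomes.
4. Check that partners are Mlp1-bound more often than nucleosome-depleted regions overall, and confirm a few by targeted 3C.

The spacing is only a working recommendation. An extra strain at 2–3 kb would test it at SUC2 and help pick out the closest partners.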